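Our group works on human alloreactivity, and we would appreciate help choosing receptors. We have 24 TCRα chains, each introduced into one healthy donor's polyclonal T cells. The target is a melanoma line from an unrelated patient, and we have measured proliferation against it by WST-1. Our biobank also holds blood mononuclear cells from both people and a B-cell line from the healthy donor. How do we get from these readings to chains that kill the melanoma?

WST-1 readings rise as metabolically active cells accumulate, which takes both recognition and adequate stimulation. A melanoma may provoke killing without driving that expansion. In mouse screens, relying on tumor stimulation can forfeit about half the killers. That is a weakly supported estimate, and you will need to check it in human cells.

Your most valuable addition is the patient's blood cells. Like haplotype-matched mouse splenocytes, they offer the tumor's MHC on professional antigen-presenting cells. Start from these mouse conditions, confirming that they arrest your stimulators.

1. Incubate mononuclear cells from each person in 25 µg/mL mitomycin C for 45 minutes at 37°C. After three washes, add 300,000 to 100,000 responders in round-bottom wells.
2. Alongside, give the melanoma and donor B-cell line 50 µg/mL for 60 minutes. Wash, then add 50,000 to 100,000 responders in flat-bottom wells. The B-cell line stands in for a syngeneic tumor. Plate unstimulated responders too.
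3. Read triplicate 200 µL cultures after 72 hours, and repeat the experiment independently.
4. Apply ANOVA with Tukey's correction to each assay. Responses to patient material must significantly surpass the chain's autologous and unstimulated backgrounds, plus untransduced and vector-only responses to that material.
5. Retain a chain if it responds to blood cells, melanoma, or both. Blood cells may rescue overlooked killers, while melanoma covers antigens missing from blood.
6. Challenge untreated fluorescent melanoma for 24 hours at an effector-to-target ratio of 2:1. Using propidium iodide, determine dead fluorescent targets as a fraction of all fluorescent targets. Select chains giving significantly more death than control T cells while sparing the donor line. This removes chains that recognize only blood-cell antigens.

With a panel this small, try to test the remaining chains for killing as well, then tabulate what each proliferation assay missed.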